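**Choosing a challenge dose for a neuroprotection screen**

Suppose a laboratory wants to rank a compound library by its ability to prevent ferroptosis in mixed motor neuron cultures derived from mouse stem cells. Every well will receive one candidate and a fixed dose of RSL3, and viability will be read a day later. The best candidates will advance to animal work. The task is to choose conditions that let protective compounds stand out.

Before fixing the dose, titrate RSL3 with and without β-mercaptoethanol (BME). This routine medium ingredient protects these cultures even with antioxidant-free B27. Left in, it can make the cells look resistant and give candidates little death to prevent, so that the ranking mostly reflects noise. Experience differs from one laboratory to another, which makes a local pilot necessary.

Divide a single differentiation between the two media, both made with antioxidant-free B27. Replace the old medium entirely, and dilute the drug in the corresponding medium, twofold from 2 µM to below 1 nM. Provide each condition with vehicle, cell-free and RSL3 plus 1 µM ferrostatin-1 controls, and read at 24 hours. Document any injury caused by BME withdrawal alone.

Where the killing curves coincide, screen in routine medium. Where BME suppresses killing and ferrostatin-1 rescues the BME-free wells, exclude BME from the treatment medium and all compound dilutions, retaining it for growth and differentiation.

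Finally, select a dose that kills most cells in the chosen medium yet remains rescuable. Rank candidates by (candidate with RSL3 − RSL3 alone) / (vehicle − RSL3 alone), and report the medium with the ranking.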